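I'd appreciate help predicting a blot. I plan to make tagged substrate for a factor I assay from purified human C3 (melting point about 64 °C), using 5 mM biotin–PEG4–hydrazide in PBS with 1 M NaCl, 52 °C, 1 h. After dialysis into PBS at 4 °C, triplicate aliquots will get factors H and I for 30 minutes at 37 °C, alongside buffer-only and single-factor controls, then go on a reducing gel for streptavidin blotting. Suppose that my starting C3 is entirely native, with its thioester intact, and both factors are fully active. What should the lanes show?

If this experiment failed despite clean controls, the likeliest hidden step would be the heating. Unfolded C3 could carry biotin and give a normal α-chain band in the buffer and single-factor lanes, yet resist cleavage because factor H needs a folded binding surface. However, 52 °C is about 12 degrees below the stated melting point, and 1 M NaCl is not a strong denaturant. An hour may cause some aggregation, but most of the tagged protein would have to be damaged to erase the expected shift, which is unlikely.

A second possibility is that the tag sits on a molecule that never becomes a substrate. Hydrazide attacks the thioester, attaching biotin to its glutamyl residue and freeing the cysteine. Opening this bond lets C3 relax into a C3b-like form, as it does after methylamine treatment. That rearrangement can be slow, but warming and dialysis give it time. Competing hydrolysis would lower the labelling yield, although its untagged product would be invisible on the blot. Neither effect should change the main pattern.

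The buffer-only, H-only and I-only lanes should therefore each show one main biotinylated band, the intact α chain at roughly 115–120 kDa. With both H and I, that band should largely disappear in favour of one at roughly 72–78 kDa, the N-terminal α fragment containing the thioester site. It is larger than the corresponding fragment of iC3b because the C3a segment remains attached. The C-terminal fragment of about 40–43 kDa and the 75 kDa β chain carry no tag and should not appear with streptavidin, although β will run close to the labelled product on a protein stain. Some residual α chain would be unsurprising, but the expected result is clear cleavage requiring both factors.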